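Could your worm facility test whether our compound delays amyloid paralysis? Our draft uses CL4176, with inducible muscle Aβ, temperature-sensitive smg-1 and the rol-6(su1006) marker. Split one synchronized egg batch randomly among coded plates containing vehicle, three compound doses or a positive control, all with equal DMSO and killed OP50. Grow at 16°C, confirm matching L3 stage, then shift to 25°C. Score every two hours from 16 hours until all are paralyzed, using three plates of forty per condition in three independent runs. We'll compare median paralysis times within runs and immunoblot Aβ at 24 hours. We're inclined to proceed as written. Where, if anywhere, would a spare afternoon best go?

Picture the treated worms paralyzing several hours after the vehicle group. Could that happen without any protection from amyloid?

Slower development could do it, because paralysis timing in CL4176 depends on the stage at upshift, but you confirm matching L3 stage first. An antibacterial effect could change the food, but the OP50 is already dead. Equal DMSO removes the solvent as an explanation, while random allocation and coded plates deal with uneven starting populations and hopeful scoring.

The more serious alternative is weaker induction. Expression depends on smg-1 failing at 25°C, so a compound that sustained transcript decay or suppressed the transgene would delay paralysis simply by reducing Aβ production. Your 24-hour immunoblot addresses that. A delay with comparable Aβ would support reduced toxicity, whereas a delay with less Aβ would leave production and clearance to be distinguished. Transcript measurements would become worthwhile only in that second case.

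Could the roller marker mislead? It changes how the worms move, but it is present in every group, and you are comparing one strain with itself. A general benefit to muscle could also contribute to a delay, though that concerns the mechanism of an effect you have yet to observe.

Now picture no difference. Failed induction would show itself as vehicle worms that keep moving, and an unresponsive assay as a failed positive control. Scoring every two hours until all are paralyzed should capture a delay of useful size, including a very long one. Poor uptake remains possible, so a negative would apply to these three doses delivered on plates, which is the ordinary limit of such a test.

Finally, incubator differences can shift the whole paralysis curve between days. Comparing medians within runs absorbs that, and three independent runs will show whether the effect recurs.

None of these possibilities leaves a gap that an extra afternoon would usefully close before the first results. Proceed as written.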